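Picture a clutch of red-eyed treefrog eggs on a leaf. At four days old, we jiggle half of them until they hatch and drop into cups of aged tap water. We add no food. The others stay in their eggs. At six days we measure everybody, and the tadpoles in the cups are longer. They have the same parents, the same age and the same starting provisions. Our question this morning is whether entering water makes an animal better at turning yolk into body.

Before you answer, turn the animals over. Put every one, from cup and egg alike, under the dissecting microscope, and open the belly if you can't see through it. Record three separate things: yolk, foreign material and feces.

Why bother, when we never fed them? Because a cup grows biofilm and collects debris, and a tadpole with a working mouth can swallow both. Two days can be enough to fill a gut, while a sibling out of water still holds only yolk. What gets digested builds tissue, and what doesn't still registers on the balance. If that supplied a fifth of the gain, you would overestimate efficiency by a quarter.

So sample at the split and often afterward, at matched ages. Calculate dry tissue gained over dry yolk lost, leaving out gut contents, only for ages before foreign material appears. Are the swimmers already ahead? If they pull ahead only later, report both yolk use and feeding as possible causes. The evidence for such feeding is slim, and a full gut doesn't prove it caused growth.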